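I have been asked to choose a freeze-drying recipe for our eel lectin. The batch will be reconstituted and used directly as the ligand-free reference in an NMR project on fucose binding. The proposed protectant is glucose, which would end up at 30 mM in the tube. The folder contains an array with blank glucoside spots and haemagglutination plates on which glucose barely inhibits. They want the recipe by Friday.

The reference is only ligand-free if glucose stays off the protein, and I don't actually know that. The array glucosides are linked at the anomeric carbon, and the plates test only sites that hold red cells. A separate pocket that swallows the anomeric hydroxyl would pass unnoticed, even with an affinity matching that for fucose. I can't say how likely that is, so I need a measurement in solution.

I'll book isothermal titration calorimetry for glucose, fucose and a few other protectants. I'll start at 50 µM lectin with twenty 2 µL injections of 20–50 mM sugar in matched buffer, subtract dilution heats, and aim to finish severalfold above the dissociation constant, Kd. For weak binding, I'll fix several plausible stoichiometries and check that Kd is stable. Anything flat gets rerun at another temperature.

Then I'll choose by occupancy, [sugar]/(Kd + [sugar]). At 30 mM, a Kd of 10 mM would fill three quarters of those pockets. If no candidate comes out near zero, the recipe must include removing the protectant before NMR.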